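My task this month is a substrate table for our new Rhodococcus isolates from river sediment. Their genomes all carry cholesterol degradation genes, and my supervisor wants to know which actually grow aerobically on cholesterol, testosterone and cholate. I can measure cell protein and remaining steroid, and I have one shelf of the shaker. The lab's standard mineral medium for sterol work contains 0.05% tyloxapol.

Most people would run everything in the standard medium and fill in the table. With one shelf I can start there too, but only the positives will be final. An isolate that does nothing in tyloxapol might grow with methyl-β-cyclodextrin or with no carrier, and its preference can change between steroids. Ranking the compounds by solubility will not predict that.

So I am booking a second round now. Every negative pair goes into both remaining conditions, using 1 mM steroid and, where included, 0.5% cyclodextrin. I will confirm carrier tolerance on a known substrate beforehand. I know of no carrier requirement for cholate, but the evidence is limited.

For each condition, I will subtract the protein of a steroid-free culture and calculate removal from whole-flask extracts as 1 − (culture steroid ÷ uninoculated steroid). A plus requires both growth and removal, reproducibly.

Persistent negatives get a third round with extra substrate under all three deliveries, scored separately for removal or metabolite accumulation. Every cell of the table will state what I tried.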